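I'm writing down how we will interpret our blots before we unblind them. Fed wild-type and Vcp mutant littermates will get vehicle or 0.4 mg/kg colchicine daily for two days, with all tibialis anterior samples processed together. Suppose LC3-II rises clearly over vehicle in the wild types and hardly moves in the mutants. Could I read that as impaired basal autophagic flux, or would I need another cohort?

Yes, that pattern points to impaired basal flux.

A flat mutant response is uninformative when the fed wild types are flat too. Your dose usually works in fed muscle, but outcomes aren't uniform among labs, which is why the wild-type lanes are the first thing to inspect. When they show nothing despite a sound assay, the next move is approved fasting during treatment, at the same dose, since 0.6 mg/kg can kill.

In your scenario, the wild types accumulate LC3-II in the very same experiment. The control has worked, so the mutants' failure to follow means something. A fasted cohort would address induced autophagy and put more animals through substantial weight loss for a question you haven't asked.

Correct the bands for loading, take colchicine minus vehicle for each genotype, and test directly whether those two differences differ. Show the vehicle levels as well, so readers can see each starting point. If the contrast holds, report it as evidence of impaired basal flux using the cohort you have.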